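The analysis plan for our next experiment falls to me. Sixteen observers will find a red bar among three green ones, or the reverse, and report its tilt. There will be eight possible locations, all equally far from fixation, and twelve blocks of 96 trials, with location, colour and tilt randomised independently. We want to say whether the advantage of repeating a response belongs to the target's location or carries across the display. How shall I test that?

Acuity would be most people's first concern, but equal eccentricity and random locations keep it from favouring repeats. I'm more struck that the question offers two extremes and doesn't say when. With anything that persists, the answer may depend on the delay chosen, and a contest between all and nothing produces a winner even when the truth is partial.

My default would be to use the previous trial and split locations into same and different. That could well hand victory to "belongs to the location", and lose whatever weaker, later transfer there is.

The particular thing to remember is that apparently perfect specificity one trial back can coexist with benefits at other locations from two or more back. It has little evidence behind it so far and no agreed explanation, so I'll treat it as a hypothesis.

I'll label lags one to eight before exclusions, then fit one mixed regression with response match, the location's earlier contents, their interaction and colour match at every lag. I'll preregister tests of different-location benefit at lag one, across lags two to four, and between the two. Next I'll compare AIC for no transfer, full transfer and transfer that decays with distance, and check predictions on held-out blocks. Even a winning graded model can predict too much transfer early and too little late, so I'll overlay its lag profile on the observed one.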